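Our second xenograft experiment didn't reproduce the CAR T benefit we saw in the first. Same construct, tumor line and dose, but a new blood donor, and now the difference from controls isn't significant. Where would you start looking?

I'd start with the donor, after plotting individual mice from both experiments to see which arm moved. Did the CAR group do worse, or did the controls do better?

If the CAR group did worse, suspect a weaker product. Compare CAR percentage, viability, expansion, CD4:CD8 ratio and memory phenotype, and check whether the same dose meant total or CAR-positive cells. Test retained vials from both donors side by side at low effector ratios with repeated tumor challenge, because overnight killing at high ratios hides differences. Dose by viable CAR-positive cells, and shorten culture if they look heavily differentiated.

If untransduced controls did better, the new donor may be alloreactive against your tumor. Slower growth than in PBS mice would support that, as would HLA-dependent activation in a five to seven day coculture. Lower the dose, or knock out TRAC in both products if it persists.

If the effect is similar but noisier, you may simply be underpowered. Compare effect sizes and confidence intervals, since losing significance doesn't establish that the experiments disagree. If untreated tumors also behaved differently, check starting size, passage, mycoplasma and antigen expression.

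For the repeat, I'd use three donors, including the original if available, each with matched untransduced cells, plus a PBS arm. Randomize by tumor burden and size the groups using the variability from both runs.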